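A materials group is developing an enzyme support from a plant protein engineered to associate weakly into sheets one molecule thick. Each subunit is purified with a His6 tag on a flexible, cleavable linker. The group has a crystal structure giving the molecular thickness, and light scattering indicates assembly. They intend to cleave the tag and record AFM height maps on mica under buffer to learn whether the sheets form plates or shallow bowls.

The tag scheduled for removal may be what lets a bowl bind and keep its shape.

Mica is negative, and histidines gain positive charge as pH falls, so the tag provides an anchor. Cleavage can abolish binding. Restoring it with magnesium and more protein puts the sheet directly against a plane, and if the adhesion gained exceeds the cost of unbending, a bowl flattens. Flexible tethers can instead span unequal gaps.

It follows that the group should keep tag and linker, and deposit about 50–100 ng at pH 6.5 without divalent cations. If nothing binds within an hour, they should try pH 6.0 before magnesium.

Measured height is roughly molecular thickness plus the gap, so an excess of around a nanometre over the structural thickness supports tethering. A rim rising h over a horizontal distance x gives a slope of arctan(h/x), best measured on isolated islands.

This mechanism is inferred from one family of bacterial shell proteins. The group should therefore check whether any curvature survives a change of linker.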